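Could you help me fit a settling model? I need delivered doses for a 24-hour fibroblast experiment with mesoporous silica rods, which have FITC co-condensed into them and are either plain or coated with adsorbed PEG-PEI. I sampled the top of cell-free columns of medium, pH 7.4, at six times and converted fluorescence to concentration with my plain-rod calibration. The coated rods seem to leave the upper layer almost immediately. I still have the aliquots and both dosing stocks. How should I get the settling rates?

Each of your readings is the product of how many rods remain suspended and how brightly each one emits. Adsorbed PEG-PEI can make fluorescein-labelled silica around 5 to 20 times fainter near neutral pH, even though you might expect a positive surface to brighten it. Your plain-rod curve would count that missing light as settled material and inflate the delivered dose, so redo the concentrations before fitting.

First, compare well-mixed stocks at the same silica concentration and gain, with the plain rods taken through matching incubation and washes. Work out R = (coated − blank)/(plain − blank). Evidence for the range I gave is sparse, and your medium may behave differently.

Next, and most importantly, make a dilution series from each stock in your medium. Add NaOH to 1 M in these, your aliquots and blanks, and rock overnight to dissolve the rods. Excite at 490 nm, read at 520 nm, and divide each blank-subtracted signal by its own formulation's slope. If R stays low after digestion, suspect dye loss during coating.

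Finally, fit your model to the new concentrations, each divided by its measured starting value.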